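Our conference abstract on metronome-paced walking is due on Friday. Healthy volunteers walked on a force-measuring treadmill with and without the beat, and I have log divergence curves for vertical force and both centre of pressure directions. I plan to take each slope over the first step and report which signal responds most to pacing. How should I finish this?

A quick ranking could mistake unequal coverage of the curves for unequal responses to pacing. One step captures most of vertical force's rise, which lasts about 0.5–0.75 stride. Lateral centre of pressure needs 1.5–2 strides, and fore–aft needs longer, despite its one-step period.

Run each curve out to its plateau and measure the height from its starting value to its maximum. Fit between the first points reaching 10% and 90% of that climb. These durations are only rough observations, so check visually that each fit spans the rapid rise and that no slow tail dominates.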